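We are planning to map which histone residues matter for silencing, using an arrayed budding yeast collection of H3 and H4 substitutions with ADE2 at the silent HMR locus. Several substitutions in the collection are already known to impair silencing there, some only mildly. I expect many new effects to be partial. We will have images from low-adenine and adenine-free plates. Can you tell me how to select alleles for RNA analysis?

Use the characterised substitutions to test your selection rule. It would be natural to equate a partial effect with a pink colony, but that is an inefficient rule in fission yeast deletion screens with centromeric ade6+. There, moderate growth without adenine is richer in known silencing genes than moderate colour change, although either readout finds severe defects. Whether histone alleles at HMR behave likewise is not established.

Array four colonies of each allele, with wild type and both severe and mild controls. Make sure the mild control is visibly different from wild type. Assign colour and growth separately to four classes, with class 1 the most derepressed.

Next, tabulate known defective alleles divided by all alleles in each class, and compare the intermediate classes. Keep adding classes until known alleles stop turning up, and check that mild ones have been captured.

Take the first two growth classes as your provisional list, letting that table overrule the readout or cut-off. Then call a residue a hit only when RT-qPCR shows derepression of a native silent mating-type transcript.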